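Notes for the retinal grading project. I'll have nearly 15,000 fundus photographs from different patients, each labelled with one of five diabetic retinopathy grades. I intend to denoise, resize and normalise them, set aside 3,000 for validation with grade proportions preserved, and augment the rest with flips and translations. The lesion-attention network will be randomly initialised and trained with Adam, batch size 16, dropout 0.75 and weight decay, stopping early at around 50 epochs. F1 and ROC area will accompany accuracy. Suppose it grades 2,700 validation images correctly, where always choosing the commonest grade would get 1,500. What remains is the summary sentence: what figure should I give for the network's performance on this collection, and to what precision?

The figure will come from one random initialisation and one split, so a repeat would not give exactly 2,700 correct. The question is whether it could move enough to change the summary.

The split's contribution can be estimated. Accuracy is 2,700/3,000, or 90%, and the binomial standard error is the square root of 0.9 × 0.1/3,000, about 0.55 percentage points. That gives a 95% interval of roughly 89% to 91%. Each photograph comes from a different patient, grade proportions are preserved and only training images are augmented, so treating the validation cases as independent is reasonable.

Initialisation adds variation that this interval doesn't cover. With nearly 12,000 training images and a regularised network that has converged, I would roughly expect a point or two between runs. Choosing the stopping epoch on validation results would add only slight optimism with a set this large. Against a 40-point lead over the 50% baseline, that much movement changes nothing in the conclusion. It just means a decimal place would be false precision, so I'll use whole percentages.

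The summary will read: "The network graded 90% of 3,000 validation photographs correctly (95% confidence interval approximately 89% to 91%, one training run), compared with 50% for always choosing the commonest grade." F1 and ROC area will follow, to two decimal places.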